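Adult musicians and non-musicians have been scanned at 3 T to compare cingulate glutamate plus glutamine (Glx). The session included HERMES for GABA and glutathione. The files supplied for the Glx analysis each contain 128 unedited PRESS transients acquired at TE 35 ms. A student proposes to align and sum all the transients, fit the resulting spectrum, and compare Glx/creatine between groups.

Sum the aligned transients and fit them as proposed. The justification follows from how they arise.

Write each transient as S + e, where S is the common signal and e is independent noise with standard deviation σ. Adding N transients gives signal NS and noise σ√N. The signal-to-noise ratio therefore grows by √N, about elevenfold for 128 transients.

This argument does not guarantee that a fit can separate Glx from its neighbours. That may explain the trouble with HERMES at TE 80 ms, although the explanation is untested. There, adult Glx from the sum spectrum can depend on linewidth and generally has a greater coefficient of variation than Glx from the GABA difference spectrum. Neither reliably preserves the short-TE PRESS ranking, which rescaling cannot restore. Reports vary between laboratories, so check against paired PRESS whenever you use those estimates.

Here the transients are unedited and acquired at TE 35 ms, so their sum is itself the short-TE PRESS spectrum. Fit Glx/creatine, inspect spectral quality, and compare the groups with linewidth as a covariate.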